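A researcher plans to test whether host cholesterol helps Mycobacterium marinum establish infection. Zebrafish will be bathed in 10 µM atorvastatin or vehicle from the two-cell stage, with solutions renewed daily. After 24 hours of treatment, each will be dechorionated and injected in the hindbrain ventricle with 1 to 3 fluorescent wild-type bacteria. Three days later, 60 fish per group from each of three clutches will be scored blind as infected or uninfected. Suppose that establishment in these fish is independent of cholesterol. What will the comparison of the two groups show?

The groups may still differ, and the direction cannot be confidently predicted.

Equal infection rates would be expected if atorvastatin only lowered cholesterol. However, it blocks mevalonate synthesis, which also supplies the prenyl groups that Rho, Rac and Rab proteins need. Exposure to 10 µM from the two-cell stage is substantial and can disrupt development, weaken brain vessels and alter macrophage behaviour. With only 1 to 3 bacteria, the first macrophage encounters can decide whether infection takes hold. Vehicle controls share none of these effects, so a difference could be wrongly credited to cholesterol. Add a cholesterol-repletion group, in which a cholesterol-independent difference would persist despite restored cholesterol levels.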